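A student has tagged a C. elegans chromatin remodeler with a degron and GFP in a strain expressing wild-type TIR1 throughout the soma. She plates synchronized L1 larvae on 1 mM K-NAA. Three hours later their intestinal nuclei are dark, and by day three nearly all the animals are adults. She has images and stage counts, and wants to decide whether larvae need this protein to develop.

Consider how each observation arises. Auxin enables TIR1 to mark the tagged protein for destruction. A larva arrests if the protein falls below the amount it needs, in the cells that need it, at the relevant time. Reaching adulthood therefore means either that the protein is dispensable or that enough remained.

A dark nucleus shows only that the protein fell below the detection limit in that cell. It cannot separate those explanations. Indeed, IAA and K-NAA can clear visible GFP similarly while only one causes arrest. The reason is unknown, although the decisive cells may differ from those imaged. Since neither compound is reliably stronger and imaging cannot choose between them, a negative requires testing each separately. Since 1 mM IAA can miss phenotypes, she should also raise the dose.

1. Prepare plates with 4 mM IAA, diluted from a 400 mM ethanol stock, and control plates with 1% ethanol.
2. Prepare 4 mM K-NAA plates, with plain plates as their control.
3. Place at least 100 synchronized tagged animals on each condition. Do likewise with the TIR1-only parent to detect toxicity.
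4. Record stage and percent arrest daily until day four, allowing delayed larvae to catch up. Inspect the gonads of adults.
5. Image several tissues after at least two hours on each auxin, since some TIR1 constructs act slowly.
6. Repeat the experiment to confirm any arrest.

If either auxin reproducibly stops development and the controls are healthy, the remodeler is required, whatever happens on the other. Normal development with verified depletion on both supports "no requirement detected." Lingering or unmeasurable GFP leaves a negative inconclusive. An important negative also deserves a null allele, because invisible traces of protein may suffice.

The evidence for disagreement covers few proteins, and the dose evidence concerns IAA alone. Her own plates will show whether the choice matters for this remodeler.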